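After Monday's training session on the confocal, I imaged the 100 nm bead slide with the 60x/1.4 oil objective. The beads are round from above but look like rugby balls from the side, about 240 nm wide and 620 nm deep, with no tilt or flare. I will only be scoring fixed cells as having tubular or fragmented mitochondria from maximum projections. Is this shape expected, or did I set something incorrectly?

That shape is expected, and nothing suggests you set anything incorrectly. An objective collects light over a limited cone of angles, so a confocal always resolves less well in depth, typically by a factor of two and a half to three. Your ratio is about 2.6, and 240 by 620 nm is a reasonable working result for a 60x/1.4 lens with green emission and the pinhole near 1 Airy unit. The absence of tilt or flare also argues against misalignment or significant spherical aberration.

It is easily good enough for scoring tubular versus fragmented mitochondria, since a maximum projection collapses the stretched axis and you will be relying on lateral resolution. You don't need deconvolution.

Go ahead with your cells, using number 1.5 coverslips, a 1 Airy unit pinhole, pixels of about 80 to 100 nm and z steps of 0.2 to 0.3 µm. Cover the whole cell depth, avoid saturation, and keep settings the same between groups.

When you score, remember that mitochondria at different heights can overlap in a projection and look joined, especially around the nucleus. Judge mainly from the thinner periphery, scroll through the stack for doubtful cells, and hide the group names from yourself. Keep the bead image as a reference in case things ever look softer.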